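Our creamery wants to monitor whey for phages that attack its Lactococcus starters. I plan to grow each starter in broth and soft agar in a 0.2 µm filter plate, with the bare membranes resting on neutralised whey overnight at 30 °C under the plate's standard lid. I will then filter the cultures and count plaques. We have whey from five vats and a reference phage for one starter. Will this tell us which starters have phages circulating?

A plaque count from such a well depends on the well keeping its liquid, and touching a reservoir does not ensure that. Under a standard lid, broth can yield less phage and agar may yield none, making contaminated whey look clean.

After loading starters in broth and 0.5% agar with 1 mM CaCl2, fasten adhesive PCR film to every rim. Leave no holes, and avoid pushing on the membranes. Phages still move into closed wells and multiply there. Put the plate on the whey inside a lidded tray, tape the joint with Parafilm, and compare well volumes before and after incubation. Repeat any shrunken negatives with a better seal.

Evidence for sealing is limited and does not cover whey, so validate it first. Add your reference phage at 10^6 PFU/mL to phage-free whey, and incubate exactly as planned, particularly if you will not shake. Divide each well's titre by the whey's. Look for roughly one without cells and much more than one with the susceptible starter before you screen the vats.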